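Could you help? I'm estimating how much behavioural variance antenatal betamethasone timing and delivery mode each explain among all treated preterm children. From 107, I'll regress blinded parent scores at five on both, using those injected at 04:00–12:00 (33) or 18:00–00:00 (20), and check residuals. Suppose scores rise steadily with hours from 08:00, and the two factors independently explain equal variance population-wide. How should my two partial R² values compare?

Your two windows keep the children nearest to and furthest from 08:00 and drop the 54 in between. That is extreme-group sampling, and it matters because variance explained depends on the spread of a predictor as well as its slope. You have widened the spread of timing while leaving delivery mode essentially alone.

To size this, I take hours from 08:00 to mean distance around the clock, from zero to twelve. Your morning group averages roughly two hours and your evening group roughly ten. With 33 and 20 children, the variance of that distance is about 17 hours squared, compared with about 12 if injections are spread evenly through the day. Timing therefore contributes roughly one and a half times as much score variance in your subset as in the population, or slightly less if you code it as two groups.

So expect timing to have the larger partial R², even though the factors are equally important overall. For illustration, if each explains 10% of total population variance, both true partial values are about 11%, but your design would give roughly 15% for timing and 11% for delivery mode, before small-sample bias. With only 53 children, chance could easily reverse that order. Residual checks won't reveal the inflation, because the model and its slope can be perfectly sound.

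Fit all 107 children, with timing as a continuous distance from 08:00, and bootstrap the difference between the two partial R² values.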